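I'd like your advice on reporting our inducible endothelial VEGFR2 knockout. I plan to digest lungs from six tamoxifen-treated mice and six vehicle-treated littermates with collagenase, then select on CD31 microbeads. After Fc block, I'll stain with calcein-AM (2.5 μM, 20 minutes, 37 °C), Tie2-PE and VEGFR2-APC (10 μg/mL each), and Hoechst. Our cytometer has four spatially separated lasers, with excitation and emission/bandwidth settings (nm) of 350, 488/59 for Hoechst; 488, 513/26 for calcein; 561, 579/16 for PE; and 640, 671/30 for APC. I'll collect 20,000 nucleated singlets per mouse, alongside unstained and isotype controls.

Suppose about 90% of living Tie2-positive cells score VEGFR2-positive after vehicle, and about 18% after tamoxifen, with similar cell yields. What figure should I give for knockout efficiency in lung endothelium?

An endothelial cell first spends tens of minutes in warm collagenase, then passes through bead selection and warm staining. Its surface VEGFR2 could be clipped or internalised along the way, making it look deleted. However, vehicle cells make the same journey and 90% remain positive, so handling loses few positives, and normalising to that value allows for them. Deleted cells might also survive the preparation less well, but similar yields argue against a substantial bias.

The living cell then reaches the cytometer very bright with calcein, which could create false Tie2 positives if it spilled into PE. Here, however, the cell crosses each laser separately, and PE is read at the 561 nm beam, which barely excites calcein. APC excitation at 640 nm is further away still, so neither gate should be materially distorted.

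The figure to report is about 80%, calculated as (90 − 18)/90. It is best described as an 80% reduction in the proportion of live, CD31-selected, Tie2-positive lung cells with detectable surface VEGFR2, with the underlying 90% and 18% and the variation between mice given alongside.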